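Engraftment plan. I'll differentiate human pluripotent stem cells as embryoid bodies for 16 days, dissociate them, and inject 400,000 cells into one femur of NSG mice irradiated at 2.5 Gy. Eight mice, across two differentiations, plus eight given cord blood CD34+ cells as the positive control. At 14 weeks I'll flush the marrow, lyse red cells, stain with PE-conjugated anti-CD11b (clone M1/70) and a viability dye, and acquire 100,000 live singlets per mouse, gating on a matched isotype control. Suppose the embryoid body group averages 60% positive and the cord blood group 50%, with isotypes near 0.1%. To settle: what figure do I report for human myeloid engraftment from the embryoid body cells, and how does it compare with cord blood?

I'll start with the injected cells. Some stay in the femur, some leak into the circulation, and many die. Survivors might become myeloid, erythroid or non-blood cells. Meanwhile, 2.5 Gy is sublethal, so the mouse's own marrow recovers. What I flush at 14 weeks is therefore host marrow plus whatever human graft persists.

Flushing leaves some bone-adherent cells behind, and lysis removes red cells, but neither removes mouse leukocytes. NSG mice lack mature lymphocytes while retaining abundant neutrophils and monocytes, so much of my live singlet gate will be mouse myeloid cells.

Then comes the antibody, which has to distinguish the species. M1/70 is a rat antibody against mouse CD11b that also cross-reacts with human CD11b, so both become PE-positive events. Could the host contribution be small enough to ignore? No, because an untransplanted NSG marrow could readily give 60% or more by itself. The 0.1% isotype only tells me that nonspecific binding is low, whereas this binding to mouse cells is specific.

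The comparison doesn't cancel that background either. Cord blood grafts in NSG marrow are usually rich in CD11b-negative B-lineage cells, which dilute the host myeloid population. Good engraftment can therefore lower the percentage. Embryoid body cells generally engraft poorly without further manipulation, so 60% versus 50% fits little or no embryoid body graft alongside a successful cord blood graft, although these data cannot prove that.

I would report no human myeloid engraftment figure and no ranking against cord blood. The numbers describe total CD11b-positive cells, probably almost all mouse in the embryoid body group. I would change the panel to human-specific CD45, mouse CD45 and human CD33, adding CD19, and set gates using irradiated, uninjected NSG marrow. I would then report human CD45-positive, CD33-positive cells as a percentage of total human plus mouse CD45-positive cells, separately for injected and distant bones. If only stored marrow remains, human-specific qPCR can measure chimerism, though not lineage.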